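Glowing reporter bacteria are used to find antibiotic producers, which should turn a culture well dark. When the reporters are set in agar, a rim of them can keep shining and hide a real producer, probably because oily antibiotics diffuse badly through the gel.

Chromatography can likewise miss most of a peptide released by leaky E. coli in a reactor, although a detergent-treated sample shows plenty on a gel. The peptide is probably shut inside membrane vesicles. In both cases, an obstacle seems to keep a substance from its detector.

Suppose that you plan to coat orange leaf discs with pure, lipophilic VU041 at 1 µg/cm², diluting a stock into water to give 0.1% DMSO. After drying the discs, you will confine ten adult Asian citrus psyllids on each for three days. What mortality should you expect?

This substance also has an obstacle to pass before it can register. The psyllid is the detector, and its waxy cuticle corresponds to the agar or vesicle. Expect mortality near control levels, wrongly suggesting no residual activity. With a trace of surfactant, far smaller deposits are effective, probably because spreading and uptake improve. Unlike a gel sample, the insects must tolerate the detergent.

1. Before altering solvent or raising the dose, dilute the stock into water containing 0.01% Tween-80.
2. Match Tween and 0.1% DMSO across all doses and controls.
3. Score intoxication and death separately at 24, 48 and 72 hours, requiring control mortality below 10%.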